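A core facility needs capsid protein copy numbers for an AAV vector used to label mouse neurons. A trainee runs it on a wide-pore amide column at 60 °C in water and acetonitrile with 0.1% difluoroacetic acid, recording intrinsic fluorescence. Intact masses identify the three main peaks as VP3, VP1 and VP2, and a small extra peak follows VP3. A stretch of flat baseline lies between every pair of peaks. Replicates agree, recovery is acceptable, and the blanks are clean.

**1. When can this kind of measurement misstate VP1 and VP2, and does that apply here?**

It goes wrong when the two proteins overlap. Retention in amide hydrophilic interaction chromatography weakens with heating, and a closely eluting pair, such as VP1 and VP2 of AAV2, can partly merge at 60 °C. Some VP1 signal is then counted as VP2, which can cut their ratio roughly in half even though replicates agree. The remedy in that case is to run near 25 °C. Here, however, flat baseline separates the identified peaks. Neither contributes signal to the other's integration window, so the trainee can use the existing runs.

**2. How should the trainee obtain the copy numbers?**

First, integrate each main peak from baseline to baseline. Give the small peak its own integration window, since it probably contains modified VP3, and state whether it is included in the VP3 total.

Next, look up the number of tryptophans, W, in each protein of this serotype. Divide each area, A, by that number, because a protein with more tryptophans generally gives more fluorescence per molecule.

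Finally, scale to the 60 subunits of a capsid:

Copies of protein i = 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ).

Do this for each injection, and calculate the mean and standard deviation for each protein.

**3. What should the facility report?**

It should list VP1, VP2 and VP3 individually, along with the column temperature and a representative trace. Pooling VP1 with VP2 is appropriate when they remain unresolved and there is no independent check, but here it would discard useful information. The values should be described as estimated averages for the preparation. The tryptophan correction is approximate, and agreement among injections shows precision without establishing absolute composition.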